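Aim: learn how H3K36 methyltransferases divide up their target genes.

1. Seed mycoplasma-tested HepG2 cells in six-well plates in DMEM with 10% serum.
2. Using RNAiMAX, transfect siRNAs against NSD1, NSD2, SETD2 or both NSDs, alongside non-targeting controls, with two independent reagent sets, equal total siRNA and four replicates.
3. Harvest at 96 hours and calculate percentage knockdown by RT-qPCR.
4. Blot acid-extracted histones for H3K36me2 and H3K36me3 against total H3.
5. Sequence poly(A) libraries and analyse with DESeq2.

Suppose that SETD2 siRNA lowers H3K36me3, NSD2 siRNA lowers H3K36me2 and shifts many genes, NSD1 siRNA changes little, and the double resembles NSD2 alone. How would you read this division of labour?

The tempting interpretation is that SETD2 supplies trimethylation, NSD2 supplies most dimethylation, and NSD1 contributes little. The first two parts rest on positive results that fit the enzymes' chemistry. Agreement between independent reagents would make off-target effects unlikely, and total H3 is a suitable loading reference. The NSD1 conclusion rests on an absence, so it requires the two NSD knockdowns to be comparable tests.

Percentage knockdown cannot establish that, because each transcript is scaled to its own starting level. An 80% reduction looks the same whether the gene is abundant or barely expressed. HepG2 is a cancer line with altered gene dosage and regulation, and nothing here shows that it makes appreciable functional NSD1. If it does not, both the quiet single knockdown and the double resembling NSD2 alone would follow automatically, saying nothing about how the enzymes share targets when both are present. The same pattern would appear if NSD1 protein were plentiful but outlasted its message.

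Holding total siRNA constant may halve each dose in the double, but its resemblance to NSD2 alone suggests that the dose was adequate for NSD2, and your qPCR can check both targets. Ninety-six hours was evidently enough for H3K36me2 to fall, so slow turnover of the mark is a weak explanation. Bulk blots could miss a local NSD1 role, although the quiet transcriptome argues against a large expression effect. Some NSD2-responsive genes will also be indirect targets.

I would read this, with reasonable confidence, as SETD2 maintaining H3K36me3 and NSD2 supporting much of the H3K36me2 in these cells, while leaving NSD1's role unresolved. Before going further, inspect NSD1 abundance and transcript integrity in your control RNA-seq reads, and blot for full-length NSD1 in control and knockdown cells beside a line known to express it. Only if the protein is clearly present and then depleted would I conclude that it is probably dispensable here.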